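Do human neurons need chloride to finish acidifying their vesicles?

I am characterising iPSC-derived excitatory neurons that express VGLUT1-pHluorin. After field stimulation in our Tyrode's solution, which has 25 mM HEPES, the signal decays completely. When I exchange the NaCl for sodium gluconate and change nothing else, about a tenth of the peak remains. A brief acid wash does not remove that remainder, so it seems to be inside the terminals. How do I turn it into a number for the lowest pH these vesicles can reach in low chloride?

Repeat the experiment in six solutions before quoting a pH: chloride, gluconate and methanesulfonate saline, each made with 5 mM and with 25 mM HEPES.

There may be no single lowest pH. Chloride leaving a newly formed vesicle is thought to support glutamate entry, which balances the charge of pumped protons. Without that support, proton delivery ends early, and the pH reached depends on how much buffer the vesicle swallowed. Thus gluconate can leave a remainder in your Tyrode's yet allow full recovery in 5 mM HEPES, while methanesulfonate, which does not buffer, can allow it even in 25 mM. Changing nothing else does not protect you, because removing chloride is what makes the buffer matter. Your acid wash only tells you where the fluorescence is.

Apply each solution just before imaging so that the cytosol has little time to change. Use an antibody against luminal VGAT to set aside any GABAergic terminals. Expect smaller responses after substitution, and normalise with baseline as zero and the end of the train as one. Then fit an exponential with a free offset, P.

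Next, get a rate that is independent of endocytosis. As the train ends, rapidly perfuse pH 5.25 MES saline, acquire about five frames per second, and fit the fading of the protected fluorescence. The same wash without stimulation gives your background and exchange speed. A time constant around 5 seconds is a reasonable guide for room-temperature controls.

For an internal remainder, define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and q = f(5.6) + P × [f(7.3) − f(5.6)]. Then pH = 7.09 − log10(1/q − 1)/1.35. Your tenth gives roughly 6.3 for that particular solution.

Credit chloride only with what holds for both substitutes at both buffer levels, which will probably be slower acidification. Should the remainder persist throughout, look into retrieval, free calcium and a real need for chloride. This reasoning rests on limited evidence from hippocampal cultures, so the six solutions also test whether it applies to your cells.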